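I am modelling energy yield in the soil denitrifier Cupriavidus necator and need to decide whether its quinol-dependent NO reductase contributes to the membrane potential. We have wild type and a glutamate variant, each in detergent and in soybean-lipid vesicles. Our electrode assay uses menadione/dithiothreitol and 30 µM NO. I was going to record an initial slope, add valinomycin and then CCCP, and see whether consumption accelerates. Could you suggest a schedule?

A quick run could put a zero in your model for an enzyme that really does move charge. Valinomycin can inhibit this kind of reductase, and losing about a third of the activity would cancel a 1.5-fold stimulation. Later CCCP cannot undo that. How widely this occurs is uncertain, so give the first three steps priority.

1. Begin in detergent, where there is no gradient. With your working donor and doses, assay solvent, valinomycin, CCCP and both together on each protein. Calculate f = ionophore rate / solvent rate.

2. Select a protonophore whose f is close to 1, and give fresh vesicles that compound only. About 10 µM CCCP is a sensible start, while FCCP would need its own test. Dividing an inhibited result by f is only approximate, because compounds partition differently into micelles and bilayers.

3. Follow separate coupled and uncoupled samples until all the NO is consumed. Above roughly 20 µM, NO can inhibit, sometimes visibly only after uncoupling, so your initial slopes could understate the effect. Locate the activity peak, probably at 5–10 µM, and read both slopes at the same concentration there. Uncoupled rate / coupled rate is your respiratory control ratio.

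4. Repeat with phenazine methosulfate/ascorbate in case the donor chemistry creates the gradient. A non-electrogenic cytochrome c-dependent NO reductase should remain unstimulated under matched conditions.

5. Before comparing variant and wild type, co-reconstitute each with an aa3-type cytochrome c oxidase and divide the NO ratio by the oxygen ratio. Otherwise a leaky batch can resemble a defective variant. This reports batch quality, as the two enzymes mostly occupy different vesicles.

A repeatable ratio around 2 that survives these checks supports an electrogenic step in your model, but identifies neither pumping nor a proton route. A ratio around 1 is compatible with electroneutrality, yet a gradient-insensitive limiting step would look identical, so measure the potential directly in that event.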